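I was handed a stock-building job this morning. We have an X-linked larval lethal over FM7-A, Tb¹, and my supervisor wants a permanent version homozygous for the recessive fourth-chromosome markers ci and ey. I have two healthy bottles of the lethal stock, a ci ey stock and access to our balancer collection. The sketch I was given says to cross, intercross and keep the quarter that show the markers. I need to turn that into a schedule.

The progeny classes here arise from two separable pieces of balancer, because FM7-A is an X;4 translocation. I can follow Ts(1) by Bar and Tubby, but nothing marks Ts(4), the fourth that holds the rDNA and essential X tip.

Can my final parents exist? The father would be Ts(1)/Y with two ci ey fourths. He would have no X tip and would die, as would his brothers carrying the lethal. I could find marked females, since their other X has a tip, but I could neither count on a quarter nor found the stock. I therefore need to change balancers first.

1. I will cross fluorescent FM7c females to ci ey males and backcross the balancer daughters to ci ey males. About half the balancer sons should show the markers, which both checks the replacement and gives me the fathers I need.

2. Alongside, I will run the same two crosses with our FM7-A females. I expect marked balancer daughters but essentially no marked balancer sons. The translocation is established for the publicly distributed strain, and this checks our copy.

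3. I will mate lethal/FM7-A virgins to the marked FM7c males and keep fluorescent, non-Tubby daughters. These are lethal/FM7c with one ci ey fourth, although their other fourth may still be Ts(4).

4. I will cross those virgins to marked FM7c males again. From the offspring showing ci and ey, I will keep virgins with heterozygous Bar eyes and their balancer brothers. Having two marked fourths removes Ts(4).

5. I will interbreed them and confirm that the markers breed true and that no non-Bar sons emerge.

If we must keep Tubby for sorting larvae, I can instead supply the X tip with the free duplication Dp(1;f)1187, which rescues the males. Otherwise fluorescence will do, and I will start collecting FM7c virgins tomorrow.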